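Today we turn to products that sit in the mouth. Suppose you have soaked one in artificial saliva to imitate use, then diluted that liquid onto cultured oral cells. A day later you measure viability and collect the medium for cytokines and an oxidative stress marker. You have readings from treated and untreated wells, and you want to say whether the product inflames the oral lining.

Those wells differ in two things, product and saliva, and cells can respond to both. Even a recipe containing only salts, at 5–20% by volume, can drive IL-8 up with dose in primary oral epithelial monolayers, to something like fifteen times baseline. Viability stays normal, so it gives you no warning. That background can imitate a product effect or bury one.

Nor is there a universal correction. Complete saliva, with mucin and enzymes, can lower IL-6 in epithelial cells yet raise it in fibroblasts. Three-dimensional tissues seem to have no consistent IL-8 response, although IL-6 and 8-isoprostane can shift. You must therefore let blank measurements pick your recipe, percentage and model together.

First, use full-thickness tissue with complete saliva if you can. It is closer to the mouth, and its background tends to be modest.

Second, titrate blank saliva against every endpoint. Give monolayers 1, 2.5, 5, 10 and 20% alongside medium. Give tissues 20–100% apically alongside buffer, and leave some air-exposed, because wetting itself matters.

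Third, assay pilot supernatants neat, 1:5 and 1:25, and set dilutions by condition so that high blanks stay on the curve.

Fourth, and this is the decisive step, divide blank by control. Accept the highest percentage within a tolerance you fixed in advance from control variability. If none qualifies, change model or extract in medium.

Fifth, if you compensate with a stronger extract, analyse its contents. Tripling the product need not triple what dissolves, and recipe affects recovery too.

Sixth, keep total saliva identical across doses and divide extract by matched blank. Report that ratio, the absolute concentrations and the vehicle effect.

Finally, show that a known inflammatory stimulus still registers, and repeat with other donors. These magnitudes rest on little evidence, and a quiet tissue is not necessarily sensitive to products. A new medium or exposure time needs a new pilot.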